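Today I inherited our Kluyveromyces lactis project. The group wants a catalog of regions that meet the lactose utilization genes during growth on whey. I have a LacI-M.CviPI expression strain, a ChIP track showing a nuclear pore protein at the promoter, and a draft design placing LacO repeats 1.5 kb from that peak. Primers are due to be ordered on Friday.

I want more distance before I order anything. In Saccharomyces, an array this near a pore anchor finds at least several-fold fewer distant partners, probably because it can hardly move. I could get beautiful local methylation and still miss most of the catalog. I'll redesign for 7–9 kb from the nearest pore peak, checking both sides. That spacing is untested in K. lactis, so I'll also build the original and compare their long-range counts. Until then, I won't treat a short list from the close array as evidence of few partners.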